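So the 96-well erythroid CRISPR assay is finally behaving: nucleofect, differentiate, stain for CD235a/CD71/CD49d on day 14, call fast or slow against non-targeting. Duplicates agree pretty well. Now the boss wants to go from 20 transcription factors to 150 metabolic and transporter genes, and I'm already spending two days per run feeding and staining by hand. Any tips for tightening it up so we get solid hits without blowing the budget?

I'd screen once in duplicate, then spend the savings on confirming hits.

1. Pool two or three guides per gene, skipping genes your cells don't express.
2. Scatter six non-targeting wells, a safe-harbor cutting control and known fast and slow controls across each plate. Fill the edges with PBS and score within plates.
3. Feed by multichannel from deep-well blocks, stain in the plate with one titrated cocktail, and borrow a plate sampler.
4. Add viability dye and counting beads, because sick metabolic knockouts can look slow.
5. Retest the top 20 with individual guides in two more donors, checking editing.

Knockouts that disturb heme or iron may lower both CD71 and CD49d while maturation lags, so a slow culture could score fast in both duplicates. Add Hoechst for enucleation and confirm hits by cytospin before calling them fast or slow, judging nuclear condensation and size, since low heme alters color.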